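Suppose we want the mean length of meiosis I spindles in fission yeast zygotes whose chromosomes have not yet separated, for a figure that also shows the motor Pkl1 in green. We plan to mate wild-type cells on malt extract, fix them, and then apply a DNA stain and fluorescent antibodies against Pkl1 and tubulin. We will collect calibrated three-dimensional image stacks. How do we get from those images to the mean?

Start with what produces a measured length. The living cell builds a spindle, anything we have done to that cell can change it, and preparation and imaging add their own error:

measured length = native length + change caused by labeling in life + preparation and imaging error.

The middle term matters when a cell has to divide using a tagged motor. In fission yeast expressing Pkl1-3×GFP, it is negative during meiosis I metaphase, and that phase also lasts longer. Growth, spore counts and mitotic spindle dynamics look normal, so they cannot reveal it. Averaging cannot remove it either. To isolate it, one compares tagged and untagged zygotes in each phase under the same conditions, so that the other terms cancel on average.

Here the cells are wild type, and the green signal comes from an antibody added after fixation. Every spindle is built by unmodified Pkl1 before any label arrives. The middle term is therefore zero, and what remains is ordinary fixed-cell measurement.

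1. Select zygotes with one bipolar spindle and one undivided DNA mass. Take every qualifying cell in each field, so that conspicuous spindles are not favored.
2. Locate both spindle ends in the tubulin channel.
3. Convert their coordinates to micrometers using the pixel size and slice spacing.
4. Calculate L = √(Δx² + Δy² + Δz²), where each Δ is the separation of the ends along one axis. Including depth keeps tilted spindles from appearing short.
5. Add the lengths and divide by the number of cells, then calculate the standard deviation.
6. Describe the result as the length in fixed cells before chromosome separation, and name the fixative.

No comparison strain is called for. Stain the wild-type zygotes and measure them as planned.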